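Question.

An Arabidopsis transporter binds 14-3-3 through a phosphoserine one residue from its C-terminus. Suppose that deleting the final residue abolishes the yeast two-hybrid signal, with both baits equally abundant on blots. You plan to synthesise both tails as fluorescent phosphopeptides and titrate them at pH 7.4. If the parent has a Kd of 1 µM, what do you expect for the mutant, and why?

Model answer.

An unstable bait is the obvious concern, but equal abundance disposes of it.

What matters is that a single deletion has been judged by an assay requiring several things to work. Functions often rest on the same piece of structure, so damage aimed at one spreads to others, and the intended target looks more necessary than it is. In immune cells, depleting the trafficking protein Sec22b to close one delivery route can also eliminate a class of endosomes, so that route may get undue credit for antigen presentation.

In yeast, a kinase must phosphorylate the bait before 14-3-3 can bind, and the deleted residue may serve both. Synthesis bypasses the kinase. Predicting no binding from the blank two-hybrid result could therefore overestimate Kd tenfold or more.

My provisional expectation is about 3 to 25 µM. That scaling comes from a channel tail, where the same deletion impairs phosphorylation and looks dead in cells, yet its phosphopeptide still outbinds a functional relative. It is only a starting guess for a plant protein. To settle it, I would titrate 10 nM peptide with 14-3-3 up to 100 µM, including an unphosphorylated control. I would separately compare the baits' phosphorylation on phosphate-affinity gels, alongside phosphatase-treated and serine-to-alanine samples.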